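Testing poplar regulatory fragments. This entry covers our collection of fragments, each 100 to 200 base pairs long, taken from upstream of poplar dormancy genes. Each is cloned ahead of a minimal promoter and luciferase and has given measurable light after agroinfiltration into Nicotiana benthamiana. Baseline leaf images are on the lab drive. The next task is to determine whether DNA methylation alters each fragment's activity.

These reporters enter a host that can methylate them, potentially masking any response to a methyltransferase.

1. Always include dCas9-TET1, because removing methylation can expose that hidden response.
2. Test central and terminal guides individually, because editing seems local.
3. Divide the within-leaf targeting/scrambled ratio by its dead-TET1 equivalent to discount binding. Values below one indicate that methylation supports activity, and higher than one, repression.
4. Bisulfite sequence scrambled and targeted patches, because evidence for masking is slim. Unmethylated fragments still need a methyltransferase.
5. For saturated fragments, test added methylation in budding yeast, which contributes none itself.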